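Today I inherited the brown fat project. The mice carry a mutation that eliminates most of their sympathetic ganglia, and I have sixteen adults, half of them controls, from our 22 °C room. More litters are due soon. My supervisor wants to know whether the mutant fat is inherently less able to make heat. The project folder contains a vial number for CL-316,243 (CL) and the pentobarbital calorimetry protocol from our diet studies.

CL gets around the missing nerves to fat, but what supports the heart? Pentobarbital depresses circulation and breathing, and these mutants probably cannot counter it. I could record a large deficit that mostly reflects oxygen supply. That mechanism isn't established, but I can avoid depending on it by testing them awake.

Handling then becomes my nuisance variable. I'll leave each mouse alone at 33 °C for 90 minutes, inject saline, allow a standard settling time, and give 1 mg/kg CL under the skin. My readout will be average expenditure from about 40 to 180 minutes, minus settled baseline. I'll compare within sex, adjust for weight, and look at movement.

Housing matters too. At 22 °C, controls will have recruited their fat, and one warm afternoon won't undo that. To ask about inherent capacity, I need the coming litters raised at 30 °C from birth.

Before believing any deficit, I'll check CL-stimulated oxygen use in collagenase-digested fat, plus depot weight, UCP1, and respiratory chain proteins. If those match controls, I should look beyond the fat.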